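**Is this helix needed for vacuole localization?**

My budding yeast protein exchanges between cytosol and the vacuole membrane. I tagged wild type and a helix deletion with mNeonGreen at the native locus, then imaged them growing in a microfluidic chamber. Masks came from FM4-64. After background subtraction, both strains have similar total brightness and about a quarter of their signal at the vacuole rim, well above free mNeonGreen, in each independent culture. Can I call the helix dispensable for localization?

**Best answer**

Yes, under these growth conditions.

I would hesitate if the resemblance came from fixed, permeabilized cells. Those can lose their soluble protein, making a weakly recruited mutant look normal even when other mutants appear dispersed. Processing can also destroy localization that was really there. Experience varies between labs, so anyone relying on fixed samples should compare each construct with its live counterpart.

Your yeast were growing while you imaged them. Nothing had extracted the cytosol, so your whole-cell total includes the unbound protein. Had the deletion released much of the protein from the vacuole, the ratio of rim fluorescence to total fluorescence would have dropped. You also have an independent mask, matched expression and a baseline for cytosol overlapping the rim.

Go ahead and plot the per-cell fractions with each culture's mean, and report the difference between strains with its confidence interval. You can write, "Deleting the helix did not detectably reduce vacuolar targeting." Whether the protein still does its job without the helix is a separate question for a functional assay.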